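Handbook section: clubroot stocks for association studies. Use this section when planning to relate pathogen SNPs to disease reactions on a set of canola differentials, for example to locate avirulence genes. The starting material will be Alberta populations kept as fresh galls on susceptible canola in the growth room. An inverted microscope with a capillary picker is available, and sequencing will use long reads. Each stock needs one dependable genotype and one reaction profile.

Found every stock on one intact host cell, washed until no loose spores remain in view. From our kind of galls, this usually produces an isolate with about 1% mixed SNP calls or less, even when the source is over 90% mixed. Around nine attempts in ten succeed. Whole-gall suspensions carry mixtures forward, while inoculations with one spore can fail far more often than they take.

1. Harvest at roughly five weeks, when the spores have matured and the tissue is still sound. Set some aside for DNA, since you need to know which markers are mixed in the source.
2. Free the cells by digesting their walls. One suitable recipe is chopped tissue in 4 mL of protoplast buffer with 1% cellulase and 0.5% pectolyase, for 90 minutes at 22–23°C and 40 rpm, protected from light.
3. Draw up one unbroken, spore-filled cell with the capillary and carry it through fresh drops of water. This removes spores released by other cells.
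4. Vortex it on a low setting for 12 minutes in 100 µL of water with 40 small beads, to release its roughly 1,000–9,000 spores.
5. Give the whole suspension to one pot of three six-day-old susceptible seedlings, and grow them for five weeks. Separate pots keep the stocks apart.
6. When choosing a routine method, use a gall mixed at two or more markers to compare about ten pots each of cells, single spores and count-matched bulk spores. Infection counts and genotypes will show whether a simpler route serves as well.
7. Screen every stock with the source's mixed markers, because one occasionally remains a mixture. Confirm by sequencing purified spores to about 40×, with settings that keep mixed calls so that impurity stays visible.
8. Keep several stocks per gall, since they can differ in race.

Send stocks with about 1% mixed calls or less to the differentials, and return the others for another round of isolation.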